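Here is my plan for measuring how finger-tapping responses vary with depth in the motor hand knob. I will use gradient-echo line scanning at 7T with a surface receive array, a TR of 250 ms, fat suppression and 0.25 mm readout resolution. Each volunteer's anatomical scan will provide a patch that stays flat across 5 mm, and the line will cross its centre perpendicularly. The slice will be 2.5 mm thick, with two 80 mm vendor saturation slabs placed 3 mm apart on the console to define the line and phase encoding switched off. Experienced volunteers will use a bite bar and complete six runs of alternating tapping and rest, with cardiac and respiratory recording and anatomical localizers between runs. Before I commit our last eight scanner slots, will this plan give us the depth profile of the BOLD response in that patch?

With phase encoding off, each 0.25 mm sample sums signal from the entire width of the slice at that readout position. It represents one cortical depth only if the tissue in the line is well aligned and the tissue outside contributes very little.

Your alignment looks sound. A patch flat across 5 mm accommodates a line of 2.5 by 3 mm, and the bite bar and repeated localizers should limit and reveal movement. Fat suppression and physiological recording address displaced scalp fat signal and pulsation. Draining veins will weight the response toward the surface, but that is an expected part of a gradient-echo BOLD profile.

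The 3 mm gap is less secure, because it is only a console setting. A saturation pulse has sloping edges whose width grows with slab thickness. If the transition were a tenth of an 80 mm slab, each edge would span 8 mm, so the two would overlap across your line. They would suppress the patch you want while leaving partly saturated shoulders beyond the flat region. Suppression farther out is also imperfect, particularly with the uneven transmit field at 7T. Ignoring coil weighting, just 3% remaining across 100 mm of tissue equals the signal from an untouched 3 mm line. Your surface array discounts distant tissue, but it still sees the neighbouring folds.

Those folds include motor and somatosensory cortex that also respond to tapping. Their responses would land at readout positions unrelated to their own depth, while inactive tissue would dilute the percentage change. You could obtain a smooth, reproducible profile that does not belong to your patch, and neither averaging six runs nor inspecting ordinary localizers would expose it.

I doubt the plan will work as written, although I do not know your vendor's pulse profiles. Hold the eight slots and first image the line in one volunteer, with phase encoding on and identical saturation, TR and coil. Commit only once the flat patch supplies most of the summed signal, which will probably require sharper saturation pulses.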